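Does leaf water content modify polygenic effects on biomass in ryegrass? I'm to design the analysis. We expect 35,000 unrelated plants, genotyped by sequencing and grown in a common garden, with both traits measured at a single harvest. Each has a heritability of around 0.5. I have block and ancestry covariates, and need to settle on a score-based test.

Nobody sets this exposure. It's a trait of the plant, and could depend on the very thing I want to explain. Terms built from such a trait risk circularity, because they can fit the outcome simply by containing it.

Plant size might well alter the effects of variants governing water loss. Calling their genetic value g, water content would include g × biomass. An interaction scan would collect those variants, and multiplying its score by measured water content would give me something like g² × biomass. The estimate would be pushed upward, and I'd name the wrong trait as the modifier, even with robust errors and a replicate harvest.

The product should therefore use water content's additive polygenic score. I'll standardize the traits, split the plants 80:20, and run the biomass interaction scan and an additive water scan in the larger part. In the smaller, I'll verify the water score and test its product with the interaction score, keeping measured water content, both biomass scores and the covariates. Simulated null and one-way interactions on our genotypes should show whether this is calibrated and powerful enough in ryegrass. Finally, I'll repeat everything with the roles reversed, correcting for both directions.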